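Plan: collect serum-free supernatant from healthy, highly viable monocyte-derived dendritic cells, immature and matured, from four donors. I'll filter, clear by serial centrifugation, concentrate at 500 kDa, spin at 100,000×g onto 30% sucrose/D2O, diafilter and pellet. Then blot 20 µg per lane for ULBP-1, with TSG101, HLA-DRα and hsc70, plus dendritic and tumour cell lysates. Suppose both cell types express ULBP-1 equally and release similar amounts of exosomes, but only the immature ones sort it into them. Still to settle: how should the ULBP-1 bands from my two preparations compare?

Filtration and serial spins remove cells and large debris, the 500 kDa step removes most soluble protein, and the sucrose/D2O cushion holds exosomes while denser aggregates sink through. With similar exosome output, 20 µg per lane should compare similar amounts of vesicles, so band strength mainly reflects sorting.

Could aggregates or cell fragments supply the ULBP-1 instead? They would need to survive all those steps in quantity, and healthy, highly viable cultures provide little debris to begin with. Both cell types also express ULBP-1 equally and are processed identically, so trace carryover should add a similar faint background to both lanes. It would not erase the difference.

Expect a clear ULBP-1 band in immature-cell exosomes and little or none in mature-cell exosomes, across all four donors. The two dendritic lysates should give comparable bands, with a ULBP-1-positive tumour lysate marking the position. TSG101 and hsc70 should be broadly similar in both preparations, and HLA-DRα present in both, though its intensity may shift with maturation.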